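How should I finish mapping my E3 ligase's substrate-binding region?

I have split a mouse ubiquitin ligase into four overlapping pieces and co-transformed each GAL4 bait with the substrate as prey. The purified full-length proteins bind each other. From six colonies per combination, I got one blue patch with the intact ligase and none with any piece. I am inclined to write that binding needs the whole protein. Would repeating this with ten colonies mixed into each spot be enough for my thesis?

Each colony on your transformation plate descends from a separate cell that took up both plasmids, and those clones need not behave alike. With some real interactions, only around 5–20% activate the reporters.

If the responding fraction is p, then n picks all fail with probability (1 − p)^n. At 5%, six picks miss roughly three times in four, so your fragments are still undecided. Mixing will not rescue the test. About 60% of ten-colony spots would contain no responder, and the others could look feeble. What you need most is many colonies, each scored separately.

1. Start with the intact ligase, taking 50–100 colonies from medium without tryptophan and leucine. Use its fraction to plan the fragment tests. For a 95% chance of seeing a responder, n must be at least ln(0.05)/ln(1 − p), which is 59 at 5%. Since your claim rests on negatives, take at least 100 per piece.
2. Lightly patch each colony onto a grid that also lacks histidine and adenine and contains X-α-Gal. Patch it onto plasmid-selection medium too, to check viability.
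3. Handle equally many colonies of bait with empty prey vector, and prey with empty bait vector, in the same way.
4. Read everything on one day, three to five days later. Record growing blue patches over viable colonies.
5. Run Fisher's exact test against each control. For scale, 6/100 versus 0/100 gives a two-sided P near 0.03. Add colonies if it is close.
6. Repeat from a new transformation, and accept any piece whose excess reappears. Back up rare positives with a pull-down using bacterially expressed proteins.
7. Describe zeros as "not detected", with a 95% upper limit near 3/n.

Do not rank affinities by these fractions. The low percentages also rest on very limited evidence, so let the intact ligase show you whether your system shares them.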